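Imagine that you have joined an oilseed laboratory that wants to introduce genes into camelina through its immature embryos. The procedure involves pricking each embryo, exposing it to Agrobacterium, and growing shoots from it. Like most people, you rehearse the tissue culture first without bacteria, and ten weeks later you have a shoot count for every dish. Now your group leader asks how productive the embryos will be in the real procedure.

Most of you would take that count and knock something off for infection. Here you could be correcting in the wrong direction. Pricked camelina embryos can make between two and three times as many shoots when they are also inoculated, even where intact embryos show no response to inoculation. That is an interaction, and you will never see it by testing one factor at a time.

So build your pilot around pricking plus real inoculation, and protect that group if embryos run short. Compare it with neither treatment, each treatment alone, and pricking plus a mock inoculation. Give each group three or more dishes of 20.

Start with mid-walking-stick embryos, which measure 1.2–1.6 mm at 12–14 days after pollination, and pre-culture for three days. Put a 0.3 mm needle into the hypocotyl three to five times. Move the embryos directly into bacteria at OD600 0.3–0.6 with 150 µM acetosyringone. Draw a 450 mbar vacuum for three minutes, let the air back slowly, and wait twelve minutes before blotting. Co-cultivate at 21°C for 48 hours without light. Follow with four weeks of shoot initiation, two of elongation, and four of rooting, giving all groups 150 mg/L Timentin and withholding hygromycin.

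Now score adventitious shoots per starting embryo, remembering that the dish is your replicate. Subtract pricked-only from combined, and untreated from inoculated-only. Is the first difference larger? Either way, the combined yield times your embryo number is your forecast. Until you have it, budget about three shoots per embryo, and count again during elongation before making rooting plates.

Keep the limits in mind. This stimulation is a preliminary finding, and your mock is there because media and handling could be responsible. Measure again whenever you change genotype, strain, explant, or species. Finally, forecast transgenic plants separately, without this multiplier. Even on hygromycin, expect most regenerants to be PCR-negative, and screen them all.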